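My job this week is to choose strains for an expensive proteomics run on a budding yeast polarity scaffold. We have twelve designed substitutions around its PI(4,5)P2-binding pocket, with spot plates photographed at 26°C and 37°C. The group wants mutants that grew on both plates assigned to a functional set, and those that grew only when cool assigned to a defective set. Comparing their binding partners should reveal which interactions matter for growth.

The whole comparison rests on those labels, and the photographs cannot support the label "functional." A pocket mutant can grow at 26°C, fail at 35°C, and grow again at 37°C. Heat raises PI(4,5)P2, which may make up for poor binding. If such a strain lands among my controls, I could dismiss an interaction that matters. I need a few days of plating before I book the run.

First, I will relabel the apparent passes as "grows at 26°C and 37°C; intermediate temperatures untested." Their temperature sensitivity remains open.

Second, and most importantly, I will spot all twelve beside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator, and read them after two days. Retesting only the known failures would miss exactly the strains I am worried about. If we screen for more alleles, a 35°C replica goes into the first round alongside the other two.

Third, any strain that grows cool and fails at either warm temperature counts as conditional. I will repeat any recovery at 37°C, tabulate growth at every temperature, and plan each harvest where that allele grows worst, with wild type treated identically.

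Fourth, I will rerun the series on the actual tagged strains used for purification. Truncating the protein or moving it from a plasmid into the genome would also call for retesting, since context and dosage can change the profile.

Fifth, for any strain that reverses, I will overexpress Mss4, the kinase that makes PI(4,5)P2, at its restrictive temperature beside an empty-vector control. Better growth would support lipid compensation without proving it.

Reversal is documented for only a few related alleles, so my groups may not change at all. The extra plates will tell me before we pay for the samples.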